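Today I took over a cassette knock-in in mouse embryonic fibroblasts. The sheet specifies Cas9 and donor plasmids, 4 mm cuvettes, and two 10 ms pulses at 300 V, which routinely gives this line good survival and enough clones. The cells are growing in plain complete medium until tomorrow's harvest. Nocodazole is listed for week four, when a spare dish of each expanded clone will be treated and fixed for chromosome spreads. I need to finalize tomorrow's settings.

I will pulse at the established 300 V, because it was chosen for cells in exactly the state mine will be in tomorrow.

Seeing nocodazole on the sheet did make me stop and think. Fibroblasts that have spent the night in it become much easier to kill by electroporation, and an ordinary program can destroy most of them. In that situation I would hold the arrest to 15 hours and start near 250 V. Laboratories have had mixed results with this drug, so I would check that on my own line with a short voltage series.

But the sensitivity requires exposure before the pulse. My cells meet the drug weeks afterward, in spare dishes that are then fixed. Lowering the voltage would protect against nothing and might reduce delivery. We already get enough clones, so I also have no need to try the drug in the cuvette to boost insertion.

My steps are the usual ones.

1. I will harvest the growing cells and count them, allowing about two million per cuvette.
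2. I will suspend each portion in 250 µl Opti-MEM with 20 µg plasmid. The DNA should be ethanol-washed and near 2 µg/µl, since clean, concentrated preparations are gentler when plasmids are large.
3. I will deliver the two 10 ms square pulses 10 seconds apart. Across 4 mm, 300 V gives 750 V/cm.
4. I will plate into normal medium, with an equally seeded unpulsed dish alongside. Dividing the pulsed live count by the unpulsed one the next day will tell me whether the run was typical.
5. I will select as usual, score editing after about ten days, and confirm clones by PCR and sequencing across both junctions, because resistance alone doesn't establish correct insertion.

The chromosome spreads can go ahead in week four, and the sheet needs no changes.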